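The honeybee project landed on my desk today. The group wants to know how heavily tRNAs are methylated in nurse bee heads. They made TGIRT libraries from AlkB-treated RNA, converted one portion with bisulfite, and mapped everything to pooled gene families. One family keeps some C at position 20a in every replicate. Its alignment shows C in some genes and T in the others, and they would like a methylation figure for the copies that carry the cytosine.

The tempting move is to divide retention by f, the C-encoding share of transcripts. That assumes the other copies always read as T. Yet U20a can carry an AlkB-resistant modification, probably acp3U, which TGIRT frequently miscopies to give C. Retention is really about f·m + (1−f)·e, with m the conversion-resistant fraction and e the U-to-C miscall rate. I'll get f and e from the unconverted library, identifying copies by other positions. Unless retention clearly tops (1−f)·e or holds in independently identified C copies, I have no methylation to report, and dividing would only magnify miscalls.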